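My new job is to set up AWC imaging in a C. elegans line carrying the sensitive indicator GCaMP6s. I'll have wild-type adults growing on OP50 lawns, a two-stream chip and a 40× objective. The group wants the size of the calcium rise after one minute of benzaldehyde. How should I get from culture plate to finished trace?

The measurement is well specified, but the stretch leading up to it is blank. Whatever living things experience in such a gap can stay with them. Brief handling in phosphate-buffered saline can leave Pseudomonas aeruginosa alive, yet inexplicably less able to form colonies on rich agar containing triclosan, which it normally resists.

My innocent-looking handling step is the trip from lawn to chip. If promptly loaded worms stay silent and delayed ones respond, my average will be too low and will partly measure my loading speed.

With GCaMP3, adults fresh from food can lack the removal response altogether, making food deprivation a prerequisite. That finding is unexplained and varies among laboratories. A better indicator might also reveal smaller signals, so I can only suspect it here.

I'll therefore begin by comparing separate sets of ten or more animals after 0, 15, 30, 60 and 120 minutes on food-free agar, including odorless switches at each interval. The briefest wait giving dependable peaks above those controls goes into the protocol, with chip time counted and matched for every worm.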